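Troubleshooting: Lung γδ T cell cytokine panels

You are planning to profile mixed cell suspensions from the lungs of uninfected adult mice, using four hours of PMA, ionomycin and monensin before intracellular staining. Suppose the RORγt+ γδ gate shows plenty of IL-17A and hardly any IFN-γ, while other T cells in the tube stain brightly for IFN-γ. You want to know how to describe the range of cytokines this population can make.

Try priming with IL-23 before you describe these cells as unable to make IFN-γ. In mixed suspensions from mouse small intestine, RORγt+ γδ T cells give negligible IFN-γ with PMA/ionomycin or anti-CD3 alone, yet produce it when IL-23 is supplied ahead of PMA/ionomycin. There, IL-23 at 40 ng/ml brings out more producers than IL-12 at 20 ng/ml, mainly cells that also make IL-17. Bright staining in other T cells therefore tells you that the reagents work, without showing that this subset has had the stimulus it needs. Whether lung cells behave alike is unsettled, so run IL-23 as the leading candidate in a small comparison.

1. Suspend one fresh lung preparation in supplemented RPMI 1640 with 10% FBS and divide it among four wells.
2. Leave the first unprimed. Give the second IL-23 at 40 ng/ml, the third IL-12 at 20 ng/ml and the fourth a higher IL-12 dose. Incubate for 3 hours at 37°C.
3. Add PMA (50 ng/ml), ionomycin (750 ng/ml) and monensin (GolgiStop, 1 μl/ml) to all four, and incubate for a further 3.5 hours.
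4. Stain with viability dye and surface antibodies. Fix, permeabilize and stain for RORγt, IFN-γ and IL-17A.
5. Gate live singlets that are CD45+CD3+TCRγδ+RORγt+ and negative for CD4, CD8, CD19 and TCRβ.
6. Score IFN-γ in both the IL-17A+ and IL-17A− fractions. Label each result with its stimulus, since priming also shifts the IL-17 profile in gut cells.
7. Compare the wells. Extra IL-12 closing the gap means that the ranking depends on dose. Failure in every well calls for checking viability, cytokine activity and Tbet, which the intestinal response requires.

If lung follows intestine, expect a nearly empty IFN-γ gate without priming and more double producers with IL-23 than with 20 ng/ml IL-12. When the IL-23 well leads, adopt that 3-hour priming step for the whole lung series.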